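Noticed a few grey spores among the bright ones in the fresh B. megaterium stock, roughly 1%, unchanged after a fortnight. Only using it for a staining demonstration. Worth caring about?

No, about 1% grey spores is normal for a good stock. They are probably a few damaged, immature or partly germinated spores, and no change in a fortnight suggests the stock is stable. Keep it in water at 4°C and go ahead.

If you're using malachite green and safranin, mix in a little young vegetative culture so that there are pink rods to contrast with the green spores.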